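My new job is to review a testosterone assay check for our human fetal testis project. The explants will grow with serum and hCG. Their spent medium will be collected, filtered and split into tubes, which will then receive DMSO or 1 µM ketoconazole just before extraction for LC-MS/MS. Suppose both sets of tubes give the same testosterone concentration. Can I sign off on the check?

A hurried verdict of "suppression masked by hCG" would misread this test. That concern applies to living explants, where ketoconazole lowers testosterone without hCG but may not clearly do so with it. Evidence is thin and labs differ, so I would compare both media when treating tissue. Here the drug goes in after the tissue is gone, leaving no synthesis to inhibit. Matching readings are what I should see. I will calculate 100 × drug-spiked/DMSO-spiked concentration for each pair and, if the values meet our usual tolerance, sign off on the absence of assay interference.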